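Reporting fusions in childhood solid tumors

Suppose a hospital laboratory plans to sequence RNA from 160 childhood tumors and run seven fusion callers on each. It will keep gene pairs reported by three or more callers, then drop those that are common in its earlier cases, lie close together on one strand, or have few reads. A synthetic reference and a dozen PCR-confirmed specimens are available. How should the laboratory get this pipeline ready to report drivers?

The earlier cases supply a record of calls, and a real fusion can look common in that record. It is then deleted as an artifact, however many callers agree on it in the new tumor.

Therefore, let listed pathogenic pairs bypass all three filters whenever at least two callers support them. Review single-caller detections of those pairs separately, and confirm every rescued call independently.

Next, run the confirmed specimens and dilutions of the reference with filters off, on, and on with the exemption. For each lost fusion, look up its past frequency, gene spacing and read support to identify the filter responsible.

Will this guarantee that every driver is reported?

No. Unlisted drivers remain unprotected, and very dilute fusions can still be missed. Loss to frequency is known from one pair in a synthetic control, so its rate in patients is unsettled. Read thresholds, however, do sometimes remove patient drivers.

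If frequency removes a positive, list it and inspect which callers supplied its past calls. Otherwise, keep the table. In both cases, report with the exemption on.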